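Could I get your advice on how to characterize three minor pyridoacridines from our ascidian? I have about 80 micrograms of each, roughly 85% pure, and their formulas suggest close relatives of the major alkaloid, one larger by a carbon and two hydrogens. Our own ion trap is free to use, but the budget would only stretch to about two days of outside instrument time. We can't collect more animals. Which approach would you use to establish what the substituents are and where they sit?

I would spend nearly all the outside time on NMR with a 1.7 mm microcryoprobe at 600 MHz or above. MS/MS can suggest what the substituents are, but rarely places them on a fused aromatic core. Assuming a mass near 350, your 80 micrograms in 35 microlitres gives roughly 5 mM, which is enough for 2D work.

First, use the ion trap to compare MS2 and MS3 spectra with those of the major alkaloid, using under a microgram of each. Infuse in deuterated methanol to count exchangeable protons. If the homologue has one fewer, suspect N- or O-methylation, while an unchanged count favours a C-methyl or longer chain. Methyl loss alone won't distinguish these.

Before the booking, assign the major alkaloid fully in the solvent you will use. DMSO-d6 preserves the useful NH signals, although CD3OD makes recovery easier. Keep all four in the same salt form, because protonation moves the shifts considerably. I wouldn't repurify, since 85% is workable and you would lose material.

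Run proton spectra on all three first, then allow each about an hour for COSY, two for edited HSQC and three for ROESY. A missing aromatic proton and changed coupling often locate a substituent, and an NOE to its neighbour confirms it. Spend the remaining day or so on 8 Hz HMBC experiments, at 8 to 12 hours each, starting with the most ambiguous compound. Methyl groups are the easy case, with carbon shifts near 55 to 62 ppm for O-methyl, 30 to 48 for N-methyl and usually below 25 for C-methyl.

If only a 5 mm cryoprobe is available, use 3 mm or Shigemi tubes and reserve HMBC for one compound. Where two positions remain possible, calculated shifts can help you choose. Rehearse the tube filling with 80 micrograms of the major alkaloid, and leave bioassays until you have recovered the NMR samples.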